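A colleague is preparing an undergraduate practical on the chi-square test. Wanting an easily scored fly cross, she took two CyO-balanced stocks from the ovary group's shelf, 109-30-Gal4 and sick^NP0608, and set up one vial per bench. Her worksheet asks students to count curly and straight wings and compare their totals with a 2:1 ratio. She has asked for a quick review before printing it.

Replace one of the stocks before the practical. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and does not complement the lethal sick^NP0608 allele, so both parents carry *sick* mutant chromosomes. The worksheet assumes that offspring inheriting both survive. Students should actually expect virtually all curly flies, however many vials they pool, though an occasional survivor is possible.

Choose a balanced partner with a mutation in an unrelated gene. Rear a trial vial, and confirm that roughly a third of the adults have straight wings before supplying the benches.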